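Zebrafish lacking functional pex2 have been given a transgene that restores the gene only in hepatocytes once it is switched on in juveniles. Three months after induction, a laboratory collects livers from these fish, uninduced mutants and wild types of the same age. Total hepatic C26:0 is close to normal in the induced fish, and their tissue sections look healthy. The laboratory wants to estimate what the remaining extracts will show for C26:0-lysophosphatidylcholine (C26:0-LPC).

Hydrolysis erases the distinction between lipids carrying the same fatty acid. The measured total is thus T = L + R, where L is C26:0 in LPC and R is all other C26:0. Because L is a small share, T can approach normal through a fall in R alone.

L must instead follow from its own balance. In a simple model, dL/dt = S − kL, so L settles at S/k. Supply S includes synthesis, remodeling and possibly import from uncorrected tissues. The constant k covers reacylation, breakdown and export. Measuring T determines neither, so scaling L by the fall in T is unjustified.

After liver correction, L can remain high for months, for unknown reasons. Take roughly zero reduction as the working prediction, even in these livers. That expectation comes from one mouse model and needs checking in fish.

Measure both pools in the same extracts, and calculate (uninduced − induced) / (uninduced − wild type) for each, with confidence intervals. Values near one for T and zero for L are compatible with successful liver correction.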